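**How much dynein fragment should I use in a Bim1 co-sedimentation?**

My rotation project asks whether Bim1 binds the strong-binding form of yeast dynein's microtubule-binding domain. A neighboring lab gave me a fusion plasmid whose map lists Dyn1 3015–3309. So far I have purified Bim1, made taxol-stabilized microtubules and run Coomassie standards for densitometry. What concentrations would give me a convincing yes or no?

Most people would add enough of the gifted fusion to coat the microtubules and look for Bim1 in the pellet. That could mislead you, because your fragment probably holds the wrong conformation. On the usual seryl-tRNA synthetase (SRS) carrier, 3015–3309 behaves as the weak 89:82 stalk register, although it is sometimes labeled 85:82. The real 85:82 fusion starts just four residues later. The weak form can recruit less partner even at matched coating, so concentration is no sure cure.

Here is what I would do.

1. Rebuild it with only Dyn1 3097–3220. In the established mouse SRS fusion vector, swap in an insert encoding 23 residues of SRS's outgoing helix, this domain, and 29 residues of its return helix. Add no flexible linkers. The SalI and HindIII sites and an N-terminal GFP are fine.
2. Express it at 16 °C, and purify at pH 8.0 so that it concentrates well.
3. Leaving Bim1 out, vary polymerized tubulin (T), always in excess, and fit fraction bound = Bmax × T/(Kd + T). You want a Kd of about 1 µM. Run your old fusion too. Expect it to be nearly an order of magnitude weaker, though that gap is poorly pinned down.
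4. Deal with Bim1's own microtubule binding. Try clipping tubulin's tails with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Dynein will still attach, but proceed only if Bim1 alone stops co-pelleting.
5. Hold Bim1 constant, vary the fusion, and graph pelleted Bim1 against pelleted fusion. Include a kinesin motor domain on SRS as the carrier control. This readout comes from microscopy, so validate it in your spins.
6. Check any preference using whole motor domain, nucleotide-free versus ATP plus vanadate, as tight binding alone does not prove conformation.

If Bim1 might touch the stalk, use a 3019–3309 fusion carrying K3077C and A3250C, form the disulfide, and keep DTT and other reductants out.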